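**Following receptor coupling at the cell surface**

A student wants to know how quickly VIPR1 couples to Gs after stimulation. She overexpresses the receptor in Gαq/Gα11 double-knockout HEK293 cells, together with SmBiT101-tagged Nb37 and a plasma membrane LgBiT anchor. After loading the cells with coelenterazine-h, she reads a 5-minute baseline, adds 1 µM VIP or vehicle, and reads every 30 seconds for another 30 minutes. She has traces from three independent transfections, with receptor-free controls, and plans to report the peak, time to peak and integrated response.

The standard baseline and vehicle correction is the right analysis for these data.

Before assigning an Nb37 response to Gs, consider which G proteins the cells contain. Nb37 also reports a Gq/11-dependent signal when a receptor activates that family, as VIPR1 does at the surface of ordinary HEK293 cells. In those cells, isolating Gs requires 1 µM YM-254890, a Gq/11 inhibitor, for 30 minutes beforehand and throughout the read. This student's cells lack both Gαq and Gα11, so that contribution cannot arise. She can use the traces she already has.

1. Average each well's baseline readings to obtain L₀.
2. Divide every reading, L, by that well's L₀. This adjusts for differences in starting brightness caused by cell number and sensor expression.
3. At each time point, calculate ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle), keeping the transfections separate. The subtraction accounts for shared drift and the disturbance of adding liquid.
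4. Process the receptor-free wells in the same way to check that the response depends on the introduced VIPR1.
5. Plot each complete time course. Record the maximum ΔLum and the time from VIP addition to that maximum.
6. Integrate over the 30 minutes after addition. For each pair of neighboring points, multiply their mean ΔLum by 0.5 minutes, then sum the products.
7. Report the mean and spread of each measure across the three transfections.

She can describe the result as VIPR1-Gs coupling at the plasma membrane, including the earliest part of the curve. Her report should name the cell background and state that the receptor was overexpressed and stimulated with a high concentration of VIP. It should also give the 30-second sampling interval, which limits how precisely she can time the peak.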